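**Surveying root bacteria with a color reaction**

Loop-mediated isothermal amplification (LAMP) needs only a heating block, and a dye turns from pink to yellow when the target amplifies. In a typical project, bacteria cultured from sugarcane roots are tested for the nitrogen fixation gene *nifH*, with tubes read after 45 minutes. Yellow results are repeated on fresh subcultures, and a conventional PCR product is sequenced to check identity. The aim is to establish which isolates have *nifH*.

Counting yellow tubes may overstate the number of carriers. Like endpoint PCR, LAMP can give the same final signal from abundant template and from a thousandth as much. Traces can accompany an isolate through repeated subculture and yield a perfect sequence match, so neither check settles ownership.

Ask instead whether there is about one copy, or more, per genome. Using equal DNA inputs, measure *nifH* and single-copy *rpoB* by replicate qPCR alongside a proven carrier, a noncarrier and an extraction blank. Inspect the melting curves. Standard curves of Cq against log10 template give each amplification factor, E = 10^(−1/slope). Subtract the isolate's Cq from the carrier's for each gene, then compute R = E_nifH^ΔCq_nifH / E_rpoB^ΔCq_rpoB.

A ratio that holds near 1 through passaging supports carriage, whereas roughly 0.001 or less indicates a trace. Anything between calls for testing individual colonies. These guides have not been validated for root bacteria, so check examples from each group by genome sequencing. With few positives, simply sequence all their genomes.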